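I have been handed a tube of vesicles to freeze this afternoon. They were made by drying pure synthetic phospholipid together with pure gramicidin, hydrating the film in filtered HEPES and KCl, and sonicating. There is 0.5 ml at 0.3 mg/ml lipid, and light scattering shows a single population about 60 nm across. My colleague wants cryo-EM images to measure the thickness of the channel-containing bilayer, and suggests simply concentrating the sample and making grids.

My first question is what else would become concentrated with these vesicles. When vesicles come from sonicated cells and are cut off an affinity resin, they can give poor images despite long washes, probably because cellular proteins, protease and small fragments come along. With that kind of sample I would run a sizing column and freeze the void peak.

These, however, were assembled from pure lipid and a very hydrophobic peptide that stays in the membrane. They have never met a lysate or a protease, so there is no such carryover for a column to remove. It would only dilute the sample and risk losing some. My colleague's plan is right, and I will proceed as follows.

1. I will rinse a 0.5 ml, 100 kDa centrifugal filter with the hydration buffer, keeping the same salt concentration to avoid osmotic stress.
2. I will concentrate in short spins to about 50 µl, mixing gently between them. That gives a nominal 3 mg/ml lipid before losses.
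3. Meanwhile, I will condense the ethane and bring the plunger to 100% humidity. I will agree the chamber temperature with my colleague and record it, since bilayer thickness depends on temperature.
4. I will glow-discharge R1.2/1.3 holey carbon grids for 30 seconds at 15 mA, including some with ultrathin continuous carbon in case the vesicles avoid open holes.
5. I will apply 2.5 µl, wait 5 seconds, blot for between 2 and 5 seconds across the set, and plunge. The grids will then stay under liquid nitrogen.
6. I will screen for thin ice and intact, well-spread vesicles, and choose the support and blot time accordingly.

On the best grid I will collect images in which both leaflets are resolved, so that my colleague can measure their spacing from density profiles across the membrane.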